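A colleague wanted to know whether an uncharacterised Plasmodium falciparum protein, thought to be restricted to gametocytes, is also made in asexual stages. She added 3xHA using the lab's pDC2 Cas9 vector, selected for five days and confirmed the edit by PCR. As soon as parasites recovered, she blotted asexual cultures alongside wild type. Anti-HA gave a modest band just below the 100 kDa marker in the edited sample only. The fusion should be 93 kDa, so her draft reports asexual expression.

The claim is premature, because this blot could look the same if the gene were silent. Many pDC2 vectors encode Cas9 with its own 3xHA tag, and recently recovered parasites may still make it. Besides the intact 168 kDa protein, it can yield a species near 95 kDa. Wild type never received the vector and cannot expose either band. Her PCR establishes only that the DNA was edited.

She should consult the vector map and, if HA is there, repeat the blot with one more stage-matched sample: parasites expressing identical Cas9 but no other HA fusion. Their 168 kDa band must be visible. After an extended run and whole-membrane imaging, a distinct band unique to her tagged line would support the claim. A shared band leaves it unproven.

Support for the smaller species being degraded Cas9 is indirect, so plasmid PCR and an anti-Cas9 probe are worthwhile, although that antibody may overlook fragments. If the signals coincide, she should test a clone shown to have lost Cas9, or retag with another epitope.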